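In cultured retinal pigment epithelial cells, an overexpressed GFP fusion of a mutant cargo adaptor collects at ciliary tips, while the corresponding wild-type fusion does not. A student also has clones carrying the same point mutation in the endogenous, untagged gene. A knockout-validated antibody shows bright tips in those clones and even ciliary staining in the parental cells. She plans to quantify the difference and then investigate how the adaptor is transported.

Question 1. When would accumulation seen only in a mutant call for a different tag?

It would if the evidence came solely from fusions sharing one fluorescent protein, especially overproduced ones. Weak association between tags might retain only the version that becomes locally crowded, despite matched expression and agreeing clones. Both versions should then be rebuilt with an unrelated monomer.

Question 2. Does this student need to do that?

She does not. The untagged mutant, expressed from its own gene, already collects at tips. GFP cannot cause a pattern in cells that contain none, so she can attribute the change to the mutation.

Question 3. How should she proceed?

She should profile the stained cilia from base to tip and calculate (tip − background)/(shaft − background) with mean intensities, reading values near one as no enrichment. After comparing genotypes against clonal variation, she can image her fusions alongside a transport marker in a second color. Its distribution will show whether the machinery accumulates, and kymographs will help her examine delivery, retention and retrieval.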